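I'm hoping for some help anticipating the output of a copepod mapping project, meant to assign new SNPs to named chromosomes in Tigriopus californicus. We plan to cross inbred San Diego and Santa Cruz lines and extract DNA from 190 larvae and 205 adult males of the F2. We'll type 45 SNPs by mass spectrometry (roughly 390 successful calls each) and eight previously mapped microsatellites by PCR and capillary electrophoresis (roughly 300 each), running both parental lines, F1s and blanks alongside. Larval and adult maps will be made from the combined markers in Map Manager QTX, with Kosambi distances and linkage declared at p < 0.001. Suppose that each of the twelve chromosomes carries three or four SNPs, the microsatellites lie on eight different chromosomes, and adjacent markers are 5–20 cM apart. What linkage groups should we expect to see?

Markers 5–20 cM apart are easy to link in F2 samples of 190 and 205, so the markers on each chromosome should join up in both maps.

The microsatellites lack about a quarter of their genotypes, which might seem a threat to grouping or order. However, each still has roughly 145–155 calls per map, enough to detect linkage at 20 cM far beyond your threshold. Missing calls mainly reduce precision and do not in themselves create recombinants, and the parents and F1s will check that both alleles are scored. The nearly complete SNPs also provide their own framework. At worst, a microsatellite's position relative to a very close neighbour will be less certain, without changing its chromosome.

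Expect twelve linkage groups, with the same membership and essentially the same order in larvae and adults. Eight will contain three or four SNPs plus one microsatellite, which identifies the named chromosome. The other four will contain three or four SNPs alone, and will represent the remaining chromosomes without telling you which is which.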